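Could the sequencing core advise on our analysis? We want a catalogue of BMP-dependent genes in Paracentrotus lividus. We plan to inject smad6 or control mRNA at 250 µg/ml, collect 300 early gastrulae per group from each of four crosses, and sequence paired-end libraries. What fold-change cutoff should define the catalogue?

Any cutoff would treat the difference made by one inhibitor as the work of one pathway. When the inhibitor also touches a related process, that difference contains both. Electrophysiologists meet this with gadolinium, which blocks a sodium leak but probably also an opposing current, so subtraction understates the leak.

Your error would mostly run the other way. Smad6 can suppress Nodal targets, probably through related Smad machinery, so ventral genes would join your BMP catalogue, consistently across all four crosses. No cutoff could sort them out.

Smad6 is selective for BMP in this species below about 180 µg/ml. Above about 220, where your dose lies, ventral chordin is lost and the ciliary band marker onecut/hnf6 spreads all round the ectoderm. Before submitting samples, please inject a series from 100 to 250. Check chordin at swimming blastula, and dorsal msx and onecut/hnf6 at gastrula, by in situ hybridization, since extracts mix territories. Send us material from a dose that eliminates msx with chordin intact, and fix siblings from each cross to confirm it.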